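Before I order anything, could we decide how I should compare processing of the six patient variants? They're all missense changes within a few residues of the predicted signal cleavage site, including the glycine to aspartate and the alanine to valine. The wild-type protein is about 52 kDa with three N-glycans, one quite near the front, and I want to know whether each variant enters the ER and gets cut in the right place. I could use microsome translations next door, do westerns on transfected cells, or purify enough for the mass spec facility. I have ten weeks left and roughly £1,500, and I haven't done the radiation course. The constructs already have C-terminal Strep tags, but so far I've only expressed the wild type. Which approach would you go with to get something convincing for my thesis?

I'd screen all six by western, then use mass spectrometry to locate the cuts, since gels won't resolve a few residues. Neither needs radioactivity.

Spend three weeks blotting lysates and media alongside wild type, untreated and with Endo H or PNGase F. A glycan shift shows ER entry, while Endo H resistance or secretion shows onward transport. Acidic changes just before your first glycosylation site might block that glycan despite normal cleavage. This varies, so if the aspartate variant runs below wild type, check whether PNGase F removes the difference.

Meanwhile, get a quote, reserve about £1,000 and pilot intact mass on 10 to 20 µg of Strep-purified, deglycosylated wild type. Block biotin in the medium before purification, and allow for PNGase F adding 1 Da per occupied site. Run the variants by week seven, purifying from cells if they're retained.

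If masses are ambiguous or yields low, request N-terminal peptide mapping with a semi-specific search. Save microsomes, read by Strep blot, for variants lacking all glycans.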